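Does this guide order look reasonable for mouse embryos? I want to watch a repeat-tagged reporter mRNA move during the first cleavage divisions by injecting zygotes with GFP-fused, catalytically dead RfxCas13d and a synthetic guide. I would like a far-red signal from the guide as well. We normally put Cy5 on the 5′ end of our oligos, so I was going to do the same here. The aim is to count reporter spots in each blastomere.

Locate the spacer before ordering. In RfxCas13d guides it is at the 3′ end, so your usual 5′ dye would land on the direct repeat.

In zebrafish embryos, Cy3 on the repeat can abolish labeling by dPspCas13b, while the same guide works with the dye on its spacer end. Cy5 with your ortholog in mouse may or may not behave that way, but a blank image could lead you to reject a good spacer.

Run a pilot with one spacer and equal doses. Make 3′ Cy5 with a native repeat your first candidate, alongside your 5′ design and an unmodified guide. Compare signal-to-noise in the GFP channel and verify the spots by single-molecule FISH.

A guide with 2′-O-methyl 3′-phosphorothioate on its 3′ end is also worth including, since that design lets dRfxCas13d label a zebrafish reporter that unmodified transcribed guides miss. The benefit might come from slower degradation or from chemical synthesis itself.

Order small amounts now, and scale up the Cy5 design that gives the clearest verified spots.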